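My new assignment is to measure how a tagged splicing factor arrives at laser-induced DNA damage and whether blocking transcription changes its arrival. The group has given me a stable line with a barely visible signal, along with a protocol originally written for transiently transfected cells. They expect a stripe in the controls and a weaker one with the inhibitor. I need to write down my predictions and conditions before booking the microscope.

The switch from transient to faint stable expression stands out. Transfection can provide surplus molecules, whereas mine may nearly all be occupied with splicing. My controls could be flat, and inhibition could reveal a stripe by freeing protein. I'll compare hour-long vehicle, DRB (50 μM) and spliceostatin A (100 nM) treatments, plus untreated cells two to four times brighter. If both drugs and extra expression reveal recruitment, I'll suspect supply. Evidence beyond one factor is thin, so I'll look for faster bleach recovery after treatment, and leave normal endogenous recruitment an open question.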